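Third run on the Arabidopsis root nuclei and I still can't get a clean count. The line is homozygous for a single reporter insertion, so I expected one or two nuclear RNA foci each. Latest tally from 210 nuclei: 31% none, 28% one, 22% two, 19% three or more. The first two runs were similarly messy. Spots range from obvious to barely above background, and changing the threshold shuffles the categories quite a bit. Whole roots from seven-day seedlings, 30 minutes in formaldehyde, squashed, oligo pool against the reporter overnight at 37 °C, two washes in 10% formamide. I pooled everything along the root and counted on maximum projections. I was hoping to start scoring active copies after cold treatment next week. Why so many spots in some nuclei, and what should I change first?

You're probably counting single transcripts and background alongside transcription sites, which would explain the threshold sensitivity. Projections also add overlying cytoplasmic spots, and endoreduplicated root nuclei can have more than two real sites. Zeros are expected with bursting.

Change the analysis first. Recount your stacks in 3D within DAPI masks, keeping to the meristem and accepting only spots at least three times as bright as a single cytoplasmic transcript. If the extras vanish, they were probably single RNAs or background. If bright extras track nuclear size, suspect ploidy.

Next run, include nontransgenic roots, and try 15 to 20% formamide washes if they show spots. Before scoring cold treatment, confirm sites with intron probes, or DNA FISH if the reporter is intronless, since cold can also change nuclear RNA retention.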